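A razor and antiseptic scrub can leave tiny ulcers in horse skin that persist, unseen, for days. When injection sites are later biopsied, even the saline controls show injury, and harm from a test formulation is difficult to pick out against it.

In fruit flies, a deactivated synapse-blocking protein serves as the control for the active one. It can nudge nerve branching the same way, possibly because some activity survives, and so reduce the measured difference. In each case the control carries part of the effect, and only an untreated sample reveals how much.

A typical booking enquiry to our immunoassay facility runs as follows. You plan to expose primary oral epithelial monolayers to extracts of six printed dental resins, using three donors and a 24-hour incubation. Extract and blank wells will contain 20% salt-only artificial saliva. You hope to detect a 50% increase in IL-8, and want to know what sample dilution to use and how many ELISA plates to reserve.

Both answers depend on your blank. Like the scrub and the deactivated protein, saliva may move the readout before the test material contributes anything. Plates budgeted for resting cells could then read off scale, and a resin's increment could become too small a fraction of the background to detect.

Salt-only saliva at 5–20% can raise IL-8 in such monolayers by up to about 15-fold despite normal viability. This is unexplained, rests on little evidence, and may differ in your medium. It is not consistently seen in 3D tissues.

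Please book a pilot first. Submit supernatants from medium-only wells and from 1, 2.5, 5, 10 and 20% saliva blanks, which we will assay neat, 1:5 and 1:25. Keep the highest percentage within your preset tolerance of medium, or change vehicle or model if none qualifies. Then set dilutions by condition, and calculate replicates and plate numbers from the variability of the blank you will actually use.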